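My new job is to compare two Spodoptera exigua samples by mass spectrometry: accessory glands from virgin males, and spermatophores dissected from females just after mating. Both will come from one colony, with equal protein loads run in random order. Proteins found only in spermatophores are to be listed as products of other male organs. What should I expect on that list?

Instrument drift would be the usual concern, but random ordering keeps it from consistently favouring either sample.

What bothers me is identifying a source by elimination when the sample has also been inside another individual. Anything retained from that individual falls into the leftover category. I should expect real sperm and duct proteins, possibly mixed with an unknown number of female ones, which we would wrongly assign to male organs.

Fortunately, a male of this species finishes his spermatophore even after losing his mate. I will ease pairs apart five minutes into coupling, keep the males alive, and collect only complete specimens. Comparing these with natural spermatophores and virgin tracts of both sexes should help sort the origins. I still cannot expect intact proteins, since at least one is cleaved externally, evidently by a male protease. I will snap-freeze promptly, extract with inhibitors and allow semi-tryptic peptides in the search.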